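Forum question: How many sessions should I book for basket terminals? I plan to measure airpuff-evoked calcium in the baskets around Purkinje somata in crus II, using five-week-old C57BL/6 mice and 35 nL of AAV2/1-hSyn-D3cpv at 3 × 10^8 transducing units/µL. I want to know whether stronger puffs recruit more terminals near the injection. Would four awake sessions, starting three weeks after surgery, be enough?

Best answer: Your start date is too late. These interneurons are ready by days 3–4 and usable until about day 6. Their axons then bleb and cells die, though nobody has counted how many.

You can reach roughly day 12 by giving 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before the virus and mounting the window 24 hours later. First follow a few pilot mice with structural stacks every 2–3 days from day 3. Book your sessions from day 4, ending by day 10, an untried target, or 2–3 days before pilot blebs if that is sooner.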